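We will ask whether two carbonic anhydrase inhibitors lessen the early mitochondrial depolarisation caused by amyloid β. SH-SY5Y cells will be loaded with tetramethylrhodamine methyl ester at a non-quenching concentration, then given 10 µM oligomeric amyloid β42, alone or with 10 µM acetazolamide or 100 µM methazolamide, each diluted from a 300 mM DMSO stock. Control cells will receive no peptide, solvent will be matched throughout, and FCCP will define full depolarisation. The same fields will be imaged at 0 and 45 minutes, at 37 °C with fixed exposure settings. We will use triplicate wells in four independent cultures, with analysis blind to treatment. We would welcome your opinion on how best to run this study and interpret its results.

Solvent could itself disturb mitochondria, but the higher dose brings only about 0.03% DMSO, matched in every well, so it will not explain a difference. Non-quenching dye reports depolarisation as falling fluorescence, and the peptide-free wells capture drift and bleaching. Keep dye in the bath throughout, let it equilibrate before the first image, and include each inhibitor alone. Subtract the FCCP signal, express each field relative to its baseline, and average the triplicates, analysing the four cultures as matched replicates.

The design is sound. If amyloid lowers the signal and an inhibitor consistently lessens that fall without raising fluorescence alone, conclude that it reduces early depolarisation at the dose tested.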